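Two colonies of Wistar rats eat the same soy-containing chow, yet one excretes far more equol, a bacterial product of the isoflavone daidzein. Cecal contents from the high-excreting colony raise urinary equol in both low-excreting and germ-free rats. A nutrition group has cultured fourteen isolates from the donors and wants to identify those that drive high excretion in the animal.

Begin with what generates the measurement. Excretion is high when a driver is established and has whatever it needs from other bacteria, such as a precursor. Those helpers must come from either the inoculum or the recipient.

Whole contents carry the helpers, so transfer can succeed whatever the recipient holds. A pure culture carries none. Germ-free rats cannot make up the shortfall, and low-excreting rats may not either, so a negative in those animals cannot exclude a driver. The gut known to hold any necessary helpers is that of the high-excreting colony. It follows that we should remove the trait from those rats and ask which isolate returns it.

1. Find an antibiotic that abolishes high excretion. Sequencing should show candidates depleted and other residents spared, because losing helpers recreates the problem. The mouse starting point is vancomycin at 0.25 g/L in drinking water for two weeks.
2. Establish that equol stays low after withdrawal throughout the assay, or spontaneous recovery will mimic a hit.
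3. End treatment and gavage one isolate per group daily for eight days, then collect urine. The daily mouse dose is 200 µL from 10 mL of 48-hour anaerobic culture, pelleted and resuspended in 1 mL of saline. Pilot the amounts for rats.
4. From the same colony, keep saline-dosed untreated rats, with mean U, and saline-dosed treated rats, with mean A. Add treated groups receiving an unrelated commensal for specificity and the full pool to check the collection.
5. The drug removed U − A, and an isolate group with mean I regained I − A. The fraction restored is therefore (I − A) / (U − A). Sequence feces for engraftment and community recovery.
6. Test hits in germ-free and low-excreting rats, reading failure as likely dependence on context.

Support comes from limited mouse work, so the pilots matter. Without durable suppression, use pools and leave-one-out mixtures in low-excreting rats, leaving single-isolate negatives unresolved.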